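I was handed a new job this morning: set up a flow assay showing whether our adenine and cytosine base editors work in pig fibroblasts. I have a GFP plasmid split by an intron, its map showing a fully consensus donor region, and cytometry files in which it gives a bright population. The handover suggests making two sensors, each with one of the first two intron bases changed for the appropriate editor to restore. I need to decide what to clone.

My instinct is that either mutant would be dark, but that instinct comes from natural genes. On this map, the last exon base and intron positions three to six all match consensus. They will probably hold U1 despite one wrong donor base, and transfection supplies enough copies for inefficient splicing to show. I should expect both proposed sensors to give lots of green cells without editing, perhaps nearly as many as the parent.

So I need two hits at the start. I can change both donor bases, or change one and weaken a flank. I won't weaken both flanks, since even a repaired donor might then stay dark.

The tolerance also helps me, because editing only has to get back to one hit. A suitable double donor mutant could serve both editors, each repairing a different position. Neither has to recreate the canonical donor. Changing both bases gives me my dark control too.

I'll clone several off candidates and every intended edited product. Then I'll transfect them into our fibroblasts with a red marker and no editor, running the parent beside them. I'll keep only pairs with a background-level off state and a strong on state. I can't skip this, because the pattern is known for just one intron in human and mouse lines.

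For each editor, my readout will be percent positive with editor divided by percent positive for its own cloned on state, with the same gates throughout. I'll log intensity too, in case the percentages saturate.

Nickase-only or nuclease-only wells must stay dark. I'll also sequence the edited reporters, then clone and test any bystander products, since a neighboring exon edit could kill GFP and hide real activity. If anyone wants to know the splicing efficiency or exact junction, I'll need RNA measurements.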